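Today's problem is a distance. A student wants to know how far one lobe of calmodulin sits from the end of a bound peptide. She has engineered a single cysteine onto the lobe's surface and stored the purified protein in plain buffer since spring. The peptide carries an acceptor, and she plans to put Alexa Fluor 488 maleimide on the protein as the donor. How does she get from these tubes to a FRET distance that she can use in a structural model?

Her distance means something only if she knows where the donor is, so we begin there. Stored cysteines can pair into disulfide dimers, and some of those survive TCEP. With the thiol tied up, a long incubation puts maleimide on lysines. She would still see energy transfer, and unlabeled calmodulin could still compete it away, but she would be averaging over unknown positions.

So she first runs untreated and reduced samples on nonreducing SDS-PAGE, looking for a band at twice the monomer mass. She starts with 10 mM DTT for 30 minutes at room temperature and adjusts until that band disappears. Evidence for TCEP resistance is narrow, so she may use TCEP if her gel supports it.

Next she reduces the batch, desalts thoroughly because DTT consumes maleimide, and immediately adds fivefold dye for two hours at room temperature, near pH 7.4. After removing free dye, she checks for about one dye per protein. Finally, she maps tryptic peptides by tandem mass spectrometry. When only the cysteine carries dye, she can start measuring distances.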